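Picture one clean band near 15 kilodaltons, where a nanobody has bound a blot of cell extract. You load purified histones, one per lane, to identify it, and every lane is blank. The nanobody needs H2A and H2B together, and in the extract lane they probably pair up again on the membrane.

Now take alpha-1-antitrypsin, which traps the enzyme elastase. In one variant, a fucose sugar improves trapping. Snip the ends off the sugar chains for a cleaner spectrum and the improvement disappears, probably because the fucose acted through those ends. In both cases, simplifying the sample takes away part of what made it work.

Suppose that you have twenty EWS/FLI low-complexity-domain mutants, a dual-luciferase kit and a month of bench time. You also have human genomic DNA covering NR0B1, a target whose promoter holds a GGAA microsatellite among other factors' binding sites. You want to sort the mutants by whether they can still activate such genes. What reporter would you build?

Most of you would lift out the repeat. But that is your single histone, your snipped chain, and the neighbouring DNA is what you'd be throwing away. If a weakened protein leans on factors bound there, you'll underrate it and cross it off. Wild type manages on the bare repeat, so your control won't warn you.

That explanation is unproven, but the discrepancy is real for at least one mutant. It looks nearly dead on the isolated repeat and matches wild type on the native promoter. And here's something the analogies couldn't tell you: in sarcoma cells, it restores only about half as many microsatellite-activated genes as wild type.

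So build two reporters, one with about 1.6 kb of native promoter and one with the same repeat before a basal promoter. Put all twenty through both, follow up each class on endogenous genes, and never let the isolated repeat alone pronounce a mutant inactive.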